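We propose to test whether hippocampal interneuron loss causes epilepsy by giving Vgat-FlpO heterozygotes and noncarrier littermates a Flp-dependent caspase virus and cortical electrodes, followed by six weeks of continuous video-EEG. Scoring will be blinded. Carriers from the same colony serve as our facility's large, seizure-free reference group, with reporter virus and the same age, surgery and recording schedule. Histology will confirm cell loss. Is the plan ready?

Treatment coincides with genotype here, which matters whenever a stock produces the measured outcome by itself. In some Vgat-FlpO mice, injection and implantation are followed by seizures without ablation, possibly because the insertion impairs inhibition. A noncarrier comparison would then wrongly assign those seizures to cell loss.

For that to happen, your unablated carriers would have to seize. Your reference group consists of exactly those animals, identically operated and monitored throughout the relevant period, and they are seizure-free. The noncarriers, in turn, cover effects of the caspase vector without Flp. Run the experiment as proposed, and compare the two groups' seizure frequencies week by week.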